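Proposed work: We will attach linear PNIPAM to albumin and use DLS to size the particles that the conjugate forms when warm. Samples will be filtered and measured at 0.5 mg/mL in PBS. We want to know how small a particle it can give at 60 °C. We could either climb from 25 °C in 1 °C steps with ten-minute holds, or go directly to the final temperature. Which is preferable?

Reviewer's comment: The objects being sized will be assembled inside the instrument, from free components. Where assembly stalls short of equilibrium, two routes to the same conditions can yield different products, so the more patient measurement needn't be the more accurate one.

Your components are the conjugate molecules, and they gather when their PNIPAM collapses. For such conjugates in PBS, quicker heating gives smaller particles, possibly by sharing the material among more nuclei. I can't say how large the difference will be for yours. Salt adds a further problem, since hot PNIPAM can go on aggregating for hours, and your staircase would spend over four hours above the transition. Both effects favour large diameters, and could persuade you that the conjugate cannot make small particles.

Choose the direct route, and treat the size as the product of a stated heating rate. After measuring at 25 °C, heat to 60 °C at no less than about 10 °C/min, allow 30 seconds, and promptly collect five readings. If they climb, don't wait for a plateau, as you may be watching aggregation. Run a water control at the same concentration to help distinguish this. Reserve the steps for finding the transition in a fresh aliquot, and quote each diameter with its achieved rate, medium and time since heating.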